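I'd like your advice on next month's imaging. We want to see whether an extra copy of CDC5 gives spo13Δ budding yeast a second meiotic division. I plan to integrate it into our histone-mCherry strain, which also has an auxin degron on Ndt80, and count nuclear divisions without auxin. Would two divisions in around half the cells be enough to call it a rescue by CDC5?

No. Expect that much from the degron alone. It lowers Ndt80 around tenfold without induction, even when TIR1 is absent, and suppresses spo13Δ despite leaving ordinary meiosis nearly intact. Count it as another mutation.

Image spo13Δ with and without extra CDC5, in both tagged and untagged NDT80 backgrounds, in the same session. Compare Ndt80 amounts at matching stages with an antibody to the protein itself. If extra CDC5 helps only tagged cells, describe a combined effect. If it restores the second division in untagged cells, credit CDC5.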